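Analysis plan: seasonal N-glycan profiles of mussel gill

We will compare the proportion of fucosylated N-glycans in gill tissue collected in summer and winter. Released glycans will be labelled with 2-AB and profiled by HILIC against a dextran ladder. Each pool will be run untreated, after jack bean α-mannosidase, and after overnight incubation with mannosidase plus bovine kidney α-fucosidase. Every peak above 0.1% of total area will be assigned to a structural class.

The overnight digest puts a tissue-purified fucosidase in the same tube as mannosidase and very scarce substrates. Such preparations can hold up to approximately 0.2% β-N-acetylglucosaminidase, which may remove protective terminal GlcNAc and allow mannosidase to degrade unfucosylated glycans. Classifying by disappearance would then overstate fucosylation at the expense of hybrid and truncated complex forms.

Any peak lost only in the combined digest will therefore undergo two further tests. A separate aliquot will receive glucosaminidase alone, with a shift taken as evidence of terminal GlcNAc. Mass spectrometry will then establish composition, distinguishing fucose (146.06 Da) from GlcNAc (203.08 Da). Confirmed fucose will count regardless of glucosaminidase sensitivity. Peaks awaiting these tests will be reported as unresolved and omitted from both seasons' fucosylation totals. All abundances will come from untreated runs.

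Because evidence for this interference is indirect and preparations vary, we will record each lot's certified side activities and challenge it with a fucose-free, GlcNAc-terminated standard at our substrate amount, dose and incubation time. A lot that releases GlcNAc will be replaced with recombinant fucosidase.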